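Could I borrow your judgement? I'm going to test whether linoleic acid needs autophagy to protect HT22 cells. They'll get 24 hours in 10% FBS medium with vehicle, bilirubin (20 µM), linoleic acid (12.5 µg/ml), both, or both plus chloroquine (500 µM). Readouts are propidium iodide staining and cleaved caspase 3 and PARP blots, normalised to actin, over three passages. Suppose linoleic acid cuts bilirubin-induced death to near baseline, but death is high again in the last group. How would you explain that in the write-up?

Your interpretation depends on what chloroquine does by itself. Roughly 10–50 µM usually blocks autophagic flux, so 500 µM is ten to fifty times what you need. As a weak base, it accumulates in lysosomes to many millimolar. Inhibition saturates within hours, and the excess damages lysosomal membranes and mitochondria. Over 24 hours, I'd expect that to kill most HT22 cells without any bilirubin, giving propidium iodide uptake and probably caspase 3 and PARP cleavage. None of your groups separates this from lost protection.

Serum is unlikely to rescue them. Its roughly 35 µM albumin binds chloroquine only modestly, and even halving the free drug would leave 250 µM.

I'd write that linoleic acid reduced bilirubin-induced death, but that death in the last group most likely reflects chloroquine toxicity and says nothing about whether protection requires autophagy. Before starting, titrate chloroquine around 5–25 µM to find a tolerated dose that raises LC3-II and p62. Add chloroquine alone, with bilirubin, and with linoleic acid, then confirm with Atg5 or Atg7 knockdown. You can argue for dependence if protection disappears without a comparable rise in death in those controls.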